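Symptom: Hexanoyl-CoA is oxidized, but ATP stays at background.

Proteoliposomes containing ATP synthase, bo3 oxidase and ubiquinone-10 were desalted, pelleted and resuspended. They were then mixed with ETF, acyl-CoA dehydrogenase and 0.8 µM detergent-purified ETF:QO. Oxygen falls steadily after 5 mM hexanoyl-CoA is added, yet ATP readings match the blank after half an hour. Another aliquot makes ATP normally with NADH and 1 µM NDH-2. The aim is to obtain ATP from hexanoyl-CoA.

Likely cause: Late addition of ETF:QO has probably made the membranes leaky to protons. This can happen from approximately 0.5 µM, depending on the preparation, even when NDH-2 does no harm. To check, add your ETF:QO dose to the NADH control and look for reduced ATP.

Remedy: Remake the vesicles with ETF:QO present before desalting. Per 4 mg lipid in 0.5% cholate, use 200 µg ATP synthase, followed by 35 µg bo3 oxidase and 120 µg ETF:QO. Incubate cold for 15 minutes, remove the cholate and pellet. Judge success by gramicidin-sensitive ATP.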